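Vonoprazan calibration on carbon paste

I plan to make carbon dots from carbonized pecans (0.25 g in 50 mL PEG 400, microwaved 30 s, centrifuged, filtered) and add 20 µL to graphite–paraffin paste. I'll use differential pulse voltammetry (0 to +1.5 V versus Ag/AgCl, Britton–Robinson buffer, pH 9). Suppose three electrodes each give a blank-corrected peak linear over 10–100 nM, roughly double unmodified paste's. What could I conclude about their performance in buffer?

The first question is whether the peak belongs to vonoprazan. The dots arrive in PEG 400, so the paste also receives nearly 20 µL of a liquid that might oxidize towards the positive end of the sweep. However, its ether and alcohol groups oxidize sluggishly on carbon, and any resulting current would also appear in the blank. To mimic the calibration, it would have to survive subtraction and grow in proportion to added drug on all three electrodes. That is unlikely. PEG could raise the background and noise, but oxidation of vonoprazan, which has an oxidizable secondary amine, is the natural explanation for a concentration-dependent peak.

The second question is what causes the doubling. PEG could improve wetting or increase the accessible graphite area, and such changes could plausibly contribute much of a twofold gain. This leaves the comparison with unmodified paste valid, but means that the improvement belongs to the dot–PEG preparation as a whole. Paste made with identically treated PEG alone would be needed only to credit the dots specifically.

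The supposed results would therefore support the conclusion that the modified electrodes respond linearly to vonoprazan over 10–100 nM in pH 9 Britton–Robinson buffer, with roughly twice the signal of unmodified paste, reproduced across three electrodes. If the doubling holds across the range, the calibration slope, and hence the sensitivity, is also roughly doubled. The electrodes would be usable for calibrated measurements in that buffer and range. The detection limit would need to be calculated from the blank scatter and slope, since doubling the signal halves that limit only if the noise stays the same.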